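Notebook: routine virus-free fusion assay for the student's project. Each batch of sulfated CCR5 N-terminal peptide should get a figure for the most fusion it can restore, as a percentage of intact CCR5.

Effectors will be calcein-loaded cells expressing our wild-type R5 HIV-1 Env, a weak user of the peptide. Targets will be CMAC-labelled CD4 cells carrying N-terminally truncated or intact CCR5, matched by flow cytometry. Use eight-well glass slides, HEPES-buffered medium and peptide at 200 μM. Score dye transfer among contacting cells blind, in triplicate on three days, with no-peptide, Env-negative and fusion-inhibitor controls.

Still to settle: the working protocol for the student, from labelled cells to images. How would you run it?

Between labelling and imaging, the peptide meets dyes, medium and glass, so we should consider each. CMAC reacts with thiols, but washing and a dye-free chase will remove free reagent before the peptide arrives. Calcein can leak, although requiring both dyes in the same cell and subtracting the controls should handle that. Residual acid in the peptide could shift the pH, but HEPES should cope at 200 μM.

The larger question is whether mixing at 37 °C would reveal the most a batch can restore. This Env uses the peptide weakly and must assemble with CD4, peptide and truncated CCR5. If that is slow, triggered Env may inactivate first, and the figure would read low. Holding the pairs just below their fusion threshold should let complexes accumulate, provided peptide is there to support engagement. Unnecessary cold would slow assembly too, and the weakened receptor may tolerate a warmer hold than intact CCR5.

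I would first find each receptor's warmest non-fusing temperature between about 18 and 30 °C, including peptide with the truncated one. Adding fusion inhibitor just before warming should leave no dye transfer if the arrest holds. The student then mixes washed cells with 200 μM peptide in the test wells, holds each target at its own temperature for about two hours, warms to 37 °C for two hours without washing, and images. Report background-corrected fusion relative to intact CCR5, calling it maximal only once a longer hold adds nothing.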